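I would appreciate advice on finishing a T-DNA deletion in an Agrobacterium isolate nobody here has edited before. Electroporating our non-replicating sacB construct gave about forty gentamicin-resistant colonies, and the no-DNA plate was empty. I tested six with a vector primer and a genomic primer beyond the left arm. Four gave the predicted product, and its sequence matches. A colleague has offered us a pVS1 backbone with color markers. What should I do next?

Carry on with your present construct. A replicating donor is worth building when a strain gives no first crossovers, leaving counterselection nothing to resolve. Your sequenced junctions show that integration has already occurred.

Grow two or three verified integrants overnight without antibiotics, plate on sucrose, and patch survivors to find gentamicin-sensitive colonies. Screen these with primers outside both arms, because the second crossover can either delete the region or restore the parent. Sequence a positive clone to check the deletion and the remaining Ti plasmid. This route also leaves no scar.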